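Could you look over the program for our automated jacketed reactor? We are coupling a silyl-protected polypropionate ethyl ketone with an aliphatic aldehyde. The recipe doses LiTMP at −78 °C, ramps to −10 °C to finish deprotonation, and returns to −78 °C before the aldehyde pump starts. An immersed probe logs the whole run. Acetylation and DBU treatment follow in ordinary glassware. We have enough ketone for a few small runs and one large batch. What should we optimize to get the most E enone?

Most people would tune the reactor for conversion and leave geometry to the DBU step, expecting E1cB elimination to turn every adduct into the more stable alkene. With complex ethyl ketones, that is unreliable. Enolization above −30 °C can leave you with roughly 3:1 E/Z two reactions later, despite recooling and a large excess of DBU.

Change the ramp first. Dose 2 equivalents of LiTMP at −78 °C, wait 30 minutes, and hold at −50 °C for 20 minutes. Return to −78 °C before pumping in 1.5 equivalents of aldehyde. Control from the immersed probe, and have dosing pause if the contents warm unexpectedly, since the jacket reading can hide an exotherm. This profile should give full conversion and strongly favor E.

Warming may alter the enolate and hence the mixture of aldol diastereomers, but that explanation is unproven and the known scope is narrow. Spend your small runs on different hold temperatures, keeping the later steps identical. Judge each only after elimination, by integrating the crude β-vinyl NMR signals. The E signal normally lies downfield, near δ 6.6.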